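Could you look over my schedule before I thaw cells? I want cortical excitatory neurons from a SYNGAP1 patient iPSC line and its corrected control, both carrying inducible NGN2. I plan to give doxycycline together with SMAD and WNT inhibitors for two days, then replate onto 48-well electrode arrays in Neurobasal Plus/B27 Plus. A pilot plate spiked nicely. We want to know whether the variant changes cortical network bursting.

Change the replating medium first. Newly induced neurons still read regional cues, and immediate Plus pushes them toward a posterior identity, even after forebrain patterning. They spike anyway, so your pilot cannot reassure you. Replate in standard Neurobasal with B27 without vitamin A, and move to Plus seven days later.

Also finish patterning before doxycycline, since simultaneous SMAD and WNT inhibition achieves little. Give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Two weeks after replating, confirm that most cells express FOXG1 and TBR1, with low HOXA1.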